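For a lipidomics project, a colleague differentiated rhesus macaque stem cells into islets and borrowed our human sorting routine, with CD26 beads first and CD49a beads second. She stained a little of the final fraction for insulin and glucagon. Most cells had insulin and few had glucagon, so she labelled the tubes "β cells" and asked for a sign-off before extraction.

Signing now could credit δ-cell lipids to β cells. In human stem-cell-derived islets, this sort can retain δ cells, which neither of her antibodies identifies. The human evidence is mixed and macaque cells may differ, so she should look directly. She needs a sparse aliquot stained for insulin, somatostatin and DNA, with several hundred cells counted. Insulin-only cells over total nuclei estimates β purity, while somatostatin-only cells over total nuclei gives δ carryover. If the latter is sizeable, the tubes should read "β-enriched with δ cells."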